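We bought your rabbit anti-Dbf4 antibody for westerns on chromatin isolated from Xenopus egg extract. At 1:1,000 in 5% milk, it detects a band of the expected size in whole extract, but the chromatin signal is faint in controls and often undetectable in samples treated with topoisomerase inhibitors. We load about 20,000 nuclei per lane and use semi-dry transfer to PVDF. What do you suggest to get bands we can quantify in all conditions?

I would load more chromatin and switch to wet transfer first. The band in whole extract suggests that the antibody works, but Dbf4 is scarce on egg extract chromatin, where Drf1 is the main Cdc7 partner. The inhibitors may also be lowering its binding further.

Try 50,000 to 100,000 nuclei per lane, scaling up the reaction volume so that the nuclear concentration stays the same. Spin through a sucrose cushion and dissolve the whole pellet directly in a small volume of sample buffer, shearing it if it is viscous. Include a sample without sperm, since cytoplasmic carryover can pass for a weak chromatin signal. A short time course will show when binding peaks.

Transfer at 100 V for 90 minutes with cooling, or 30 V overnight at 4 °C, in Tris-glycine with 10% methanol, and stain the gel afterwards to see what remains. Incubate with antibody at 1:500 overnight at 4 °C. On duplicate strips, compare 1% milk with 3% BSA in TBST, as 5% milk can suppress weak signals. Then use fresh secondary antibody, a high sensitivity ECL substrate and a digital imager. If the band is smeared or shifted, lambda phosphatase treatment before adding sample buffer may sharpen it.

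Check when you add the inhibitors as well. Etoposide added with the sperm can trap topoisomerase II on decondensing chromatin, stunt the nuclei and lower bound Cdc7 independently of the checkpoint, so Dbf4 may fall too. Try adding it about 30 minutes after the sperm, once nuclei have formed. This may not hold in every lab or for other inhibitors, so compare nuclear size, Cdc7 and Dbf4 after early and late addition.

For quantification, run a twofold dilution series of control chromatin on each gel, and normalize to histone H3 or Orc2 within their linear ranges. If those markers also fall in treated samples, improve chromatin recovery first.

Should treated samples remain undetectable, report them as below your lowest quantifiable standard, since the loss may be real. If even the controls stay faint, blot for Cdc7, Drf1 and phosphorylated Mcm4 as complementary measures of kinase recruitment and activity.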